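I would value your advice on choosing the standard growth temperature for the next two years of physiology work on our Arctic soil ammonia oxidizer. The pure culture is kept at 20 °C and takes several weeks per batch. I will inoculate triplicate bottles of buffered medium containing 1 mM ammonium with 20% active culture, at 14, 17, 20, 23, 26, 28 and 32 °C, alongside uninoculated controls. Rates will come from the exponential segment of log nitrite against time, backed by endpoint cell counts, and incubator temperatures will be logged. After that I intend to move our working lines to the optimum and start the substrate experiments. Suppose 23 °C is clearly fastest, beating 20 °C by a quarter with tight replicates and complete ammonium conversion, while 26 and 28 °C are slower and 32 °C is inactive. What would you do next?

A gain of a quarter is worth having when each batch takes weeks, and I would believe the measurement. Tight triplicates and logged temperatures make chance or an incubator error unlikely, the uninoculated bottles cover abiotic nitrite formation, and cell counts help show that oxidation came with growth. Nitrite carried over with the inoculum is the same in every bottle, so it is unlikely to have created the ranking.

How much growth has actually happened at 23 °C, though? With a 20% inoculum from a culture grown on the same ammonium concentration, the population can increase only about fivefold, or a little over two doublings. Your fitted segment covers even less. Throughout it, a substantial share of the enzymes, ribosomes and membranes was made at 20 °C. Warmth can speed up that inherited machinery immediately, while damage or a failure to replace some heat-sensitive component may take several generations to show. Neither complete conversion of 1 mM ammonium nor a good endpoint count excludes that outcome.

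Your curve gives some reason to take this seriously. Rates are already falling at 26 °C, so heat is doing harm only three degrees above the apparent optimum, even in a short test. The best temperature for indefinite growth could lie lower. If so, lines moved to 23 °C would start well and then slow or stall over later transfers, just as you began varying substrates. You could mistake that decline for a treatment effect and lose months rebuilding the cultures.

It is quite possible that 23 °C will hold up, but one batch does not make me sure enough to stake two years on it. I would keep the working lines at 20 °C and passage triplicates at both temperatures through four or five consecutive transfers, about ten generations, comparing rate and cell yield each time. Preliminary substrate work can proceed at 20 °C during those months. Adopt 23 °C only if its advantage persists without a downward trend in either measure.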